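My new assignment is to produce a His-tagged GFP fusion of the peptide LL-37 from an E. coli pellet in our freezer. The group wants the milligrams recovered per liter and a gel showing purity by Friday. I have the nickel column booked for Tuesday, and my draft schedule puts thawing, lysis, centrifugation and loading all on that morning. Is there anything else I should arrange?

LL-37 is strongly cationic, which changes my schedule. Such fusions can stay in the supernatant and still largely miss the nickel, leaving me with mostly contaminants. A night in sarkosyl improves both the amount recovered and its purity, so lysis moves to Monday.

I will use 40 mM Tris pH 8.0 with 500 mM NaCl and EDTA-free protease inhibitors. At five o'clock, the whole uncentrifuged lysate gets one-ninth its volume of 2% sarkosyl, making 0.2%, and goes on a slow rotator at room temperature. Stopping at nine gives 16 hours, within the required 15–18. My instinct is to chill it, but I cannot assume the treatment works cold.

On Tuesday I will clarify, load, wash and elute along a gradient to 500 mM imidazole containing 0.2% sarkosyl. Dialysis against 166 mM sodium bicarbonate pH 8.0 follows. Some detergent might linger, and the peptide's activity is not guaranteed, so Thursday is for an activity assay. I am making the sarkosyl stock today and reserving the rotator for Monday night.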